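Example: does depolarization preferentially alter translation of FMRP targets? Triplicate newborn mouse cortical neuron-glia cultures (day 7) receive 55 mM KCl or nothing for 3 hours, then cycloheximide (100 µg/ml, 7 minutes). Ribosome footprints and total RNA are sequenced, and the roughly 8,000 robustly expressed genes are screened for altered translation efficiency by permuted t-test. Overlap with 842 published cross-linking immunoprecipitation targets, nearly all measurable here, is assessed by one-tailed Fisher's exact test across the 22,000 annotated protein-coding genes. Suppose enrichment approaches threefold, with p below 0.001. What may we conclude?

Let's start with what the Fisher test responds to: any overlap beyond that expected if our hits were drawn at random from 22,000 genes. But we could only draw hits from the 8,000 robustly expressed genes, and nearly all the FMRP targets sit in that same pool. The other 14,000 had no chance of being called.

So what would we see if depolarization had no preference for FMRP targets? Targets make up about 842/8,000, or 10.5%, of the genes screened, so they would make up about 10.5% of our hits. The test expects 842/22,000, or 3.8%. That gives an apparent enrichment of about 2.75-fold from the background alone. With, say, 400 random hits, we would find about 42 targets where the test expects 15, and p would fall far below 0.001. This is large enough to account for essentially the whole result.

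We should also ask whether, within the 8,000, targets are easier to call. They tend to be long and well expressed, so they collect more reads and give more precise translation efficiencies. That could add overlap without any FMRP-specific regulation. Here, though, dividing an enrichment of nearly three by 2.75 leaves roughly 1.0 to 1.1, so there is hardly any excess for this bias to explain.

We therefore cannot conclude that depolarization preferentially alters translation of FMRP targets. The overlap is about what chance predicts among genes expressed in these cultures. We should rerun the test with only the screened genes as background and only the targets among them, expecting enrichment near one and probably no significance. If an excess survives, we can compare targets with non-targets matched for length and expression. Individual targets may still respond to KCl, but this result shows no preference for them as a class.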